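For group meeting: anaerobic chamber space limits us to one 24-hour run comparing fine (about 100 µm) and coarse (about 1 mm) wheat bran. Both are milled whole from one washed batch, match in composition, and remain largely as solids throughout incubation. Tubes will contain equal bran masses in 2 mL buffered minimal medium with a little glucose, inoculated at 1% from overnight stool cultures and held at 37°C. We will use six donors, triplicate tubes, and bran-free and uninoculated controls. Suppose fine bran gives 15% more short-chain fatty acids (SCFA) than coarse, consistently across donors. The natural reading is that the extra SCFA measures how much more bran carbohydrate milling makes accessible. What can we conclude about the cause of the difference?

The comparison is well matched. One batch milled whole removes differences in composition, the uninoculated tubes reveal acids released by the bran itself, and consistency across six donors argues against a quirk of one community. A 15% difference would therefore be a credible effect of milling.

Attributing it to accessible carbohydrate requires that bran act only as food. Yet it stays largely solid, so it is also a habitat, and tenfold smaller particles offer roughly ten times the external area per gram, assuming similar shapes. A dilute inoculum could colonise that surface and grow differently, with attachment favouring certain organisms or bringing cross-feeding partners together. This could change how much glucose, bran sugar or intermediate lactate ends up as SCFA by 24 hours, without exposing any additional carbohydrate, though results on whether surface alone raises SCFA differ between labs.

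Do the controls exclude this? Bran-free tubes lack both the food and the surface, so subtracting them cannot separate the two. The small glucose supply limits what glucose alone could contribute, but does not limit changes in the products made from bran. A given amount of hexose can yield about twice as many moles of acetate as butyrate, so a moderate shift in pathways could produce 15%. Replication across donors would not help, since a surface effect could recur in each.

Greater accessibility remains plausible, but the planned run would show only that fine bran yields more SCFA under these conditions. I would run it with two additions. Include inert particles approximating each bran size and area in the same glucose medium, to test whether surface alone changes SCFA. Because these imitate bran imperfectly, also measure starting and residual carbohydrate in whole tube contents, which needs no further chamber space. Attribute the gain to greater carbohydrate use only as far as the extra carbohydrate consumed accounts for it.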